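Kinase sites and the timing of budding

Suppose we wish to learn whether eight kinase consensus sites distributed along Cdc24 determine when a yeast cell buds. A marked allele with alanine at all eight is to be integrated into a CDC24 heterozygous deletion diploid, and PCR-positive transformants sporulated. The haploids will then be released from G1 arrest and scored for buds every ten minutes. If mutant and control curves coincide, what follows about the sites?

The answer depends on which substitutions the cells carry. Integrated multisite CDC24 alleles can replace the deletion marker and pass PCR while leaving haploids wild type at one or both sites nearest the 5′ end. Normal timing says nothing about a site that stayed unmutated.

First, therefore, sequence the entire allele from each haploid's genomic DNA and compare it with the construct. Persistent losses make a centromeric plasmid a workable alternative, though its haploids also need sequencing because better retention isn't established. Compare budding curves once all eight alanines are confirmed.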